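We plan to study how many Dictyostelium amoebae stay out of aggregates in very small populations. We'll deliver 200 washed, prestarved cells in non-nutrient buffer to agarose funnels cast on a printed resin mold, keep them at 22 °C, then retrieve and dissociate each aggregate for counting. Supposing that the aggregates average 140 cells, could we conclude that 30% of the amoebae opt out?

Cell division would ordinarily be the first objection to this arithmetic, but prestarved amoebae without food should divide very little.

The harder issue is that you infer a behavior from the gap between what goes in and what is recovered. Such a gap also contains anything physically held up in transit, and a surface needs no stickiness to do that if it is rough enough.

Your amoebae must descend walls that were pulled off a solid mold. Any that land in crevices, away from their neighbors, would be scored as declining to join, inflating your 30%.

In spheroid culture, demolding damage can leave 10–50% of cells on agarose walls, most for days, even when the mold is polished or coated. That range is preliminary, and crawling amoebae may escape more readily, so here it is a possibility to test. Meanwhile, 200 is just the most that could have had the chance to aggregate. Image labeled cells from rim to floor in several funnels per casting batch, once after settling and again at harvest. Count cells that remain on the walls separately from solitary cells at the bottom. If the walls are clear, keep the delivered count as your denominator. Otherwise, base the fraction on the cells that reached the floor, and report the wall count alongside it.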